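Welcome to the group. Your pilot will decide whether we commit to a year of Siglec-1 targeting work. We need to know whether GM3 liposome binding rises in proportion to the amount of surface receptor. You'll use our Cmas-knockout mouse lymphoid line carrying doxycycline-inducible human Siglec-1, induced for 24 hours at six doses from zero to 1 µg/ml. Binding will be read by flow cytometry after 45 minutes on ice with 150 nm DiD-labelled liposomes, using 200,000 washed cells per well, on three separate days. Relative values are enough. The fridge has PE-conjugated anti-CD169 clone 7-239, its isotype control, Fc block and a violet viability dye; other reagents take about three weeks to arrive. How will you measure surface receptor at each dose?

Doxycycline dose cannot stand in for surface receptor, because induction is usually nonlinear, so the natural measurement is staining with the PE antibody. Sialic acids on the same cell can mask Siglecs, making total surface protein a poor guide to available receptor, but Cmas knockout removes the activated donor needed for sialylation. Sialidase treatment therefore has little to offer. Calibration beads are also unnecessary, since relative values suffice.

Clone 7-239 can block Siglec-1 ligand binding, and bound 150 nm liposomes could in turn obstruct the antibody. Co-staining could thus distort both signals, but sister wells from the same induced culture avoid that competition. Keeping them on ice limits internalization, and excluding dead cells restricts the measurement to the surface.

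What remains is whether PE intensity stays proportional to receptor across the range. If antibody became limiting at high expression, the receptor axis would be compressed, and proportional liposome binding could look like a reproducible avidity effect on all three days. Comparing the working antibody concentration with twice that amount on maximally induced cells would expose this for the cost of a few wells.

Surface receptor will therefore be measured in liposome-free sister wells of 200,000 washed cells at every dose on each day, using Fc block, the violet viability dye and PE-conjugated 7-239 for 45 minutes on ice. The antibody will be used at a concentration first shown to give no appreciable gain in specific signal when doubled. The readout will be arithmetic mean PE fluorescence of live single cells minus the matched isotype signal, scaled to that day's highest dose and compared with the corresponding background-subtracted mean DiD signal. Means preserve proportionality even if only some cells induce. Confidence in this as a relative measure is high, and nothing needs ordering.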